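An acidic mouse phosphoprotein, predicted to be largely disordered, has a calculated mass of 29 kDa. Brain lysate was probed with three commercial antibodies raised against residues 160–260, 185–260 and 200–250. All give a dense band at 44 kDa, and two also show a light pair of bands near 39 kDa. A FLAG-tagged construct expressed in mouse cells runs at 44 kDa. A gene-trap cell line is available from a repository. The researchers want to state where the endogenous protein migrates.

All three immunogens include residues 200–250, so these antibodies may amount to a single test repeated three times.

Write the signal from antibody i at position x as S(i,x) = a(i)T(x) + C(i,x). Here T is target abundance, a is sensitivity and C is cross-reaction. Shared epitopes can make C peak at the same position for every antibody. When T is small, that peak dominates, and a weak antibody may miss the target entirely.

The standard appears at m + d, where m is the untagged apparent mass and d is the tag's effect. Because d can exceed the tag's mass, a match at 44 kDa leaves room for the target to lie at 39 kDa. Each unknown therefore needs a control.

1. To change C, add an N-terminal antibody, which is unlikely to share the same off-targets. It may have extra bands of its own.
2. To find m, run untagged, tagged and empty-vector transfections together and probe for the protein. Question any band above a longer, similarly modified tagged construct.
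3. To raise T, select a tissue or age with abundant mRNA.
4. To isolate T, deplete it. With equal loading, unchanged C and a remaining fraction f, parental minus depleted signal equals a(i)(1 − f)T(x). Cross-reaction cancels, which makes this the key step. Apply it to every band with every antibody. Verify depletion first, because a gene trap can retain full-length transcript, leaving f near 1.
5. Lacking a clean knockout, change a by using a species that differs within one immunogen. The candidate should vanish with that antibody and persist with one against a conserved region. Enrich on phosphate-affinity beads first so that absence is informative.

Assign the band that follows depletion, appears with antibodies to unrelated regions and runs at m. One that resists effective depletion is probably nonspecific. Mass spectrometry of each purified doublet band can test for phosphorylation. Without these controls, report only apparent sizes. Experience with this pattern is limited, so d must be measured for your protein, and the lower pair must earn its assignment too.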